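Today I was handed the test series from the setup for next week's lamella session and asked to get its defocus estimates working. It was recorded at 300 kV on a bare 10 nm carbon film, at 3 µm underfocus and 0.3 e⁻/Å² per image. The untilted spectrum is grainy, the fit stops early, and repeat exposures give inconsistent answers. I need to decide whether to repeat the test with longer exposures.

Spectra like this arise when too few electrons are counted for the Thon rings to stand above shot noise. Short fits can also come from cellular lamellae at ordinary tilt doses, where the limit tracks thickness and added exposure mostly improves the score. But this is 10 nm of carbon, with negligible defocus spread through its depth, so that concern does not apply. I will repeat the test at about 3 e⁻/Å², inspect the fitted rings, and make sure that successive exposures agree on the defocus.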